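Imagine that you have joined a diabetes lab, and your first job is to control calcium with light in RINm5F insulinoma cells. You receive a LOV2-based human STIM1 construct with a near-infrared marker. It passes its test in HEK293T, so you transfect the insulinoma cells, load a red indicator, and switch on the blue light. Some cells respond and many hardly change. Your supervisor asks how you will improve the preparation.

You probably want to pick the brightest cells, because you expect a curve that climbs and levels off. But this curve can go down. The fragment borrows the cell's Orai channels, and in a β-cell line, faint cells can outperform bright ones. HEK293T gives you no warning of this.

So draw the curve. Take every expressing cell, however faint or unresponsive. Subtract its dark baseline from its signal at about 100 seconds, divide by that baseline, and plot the result against marker brightness. Test for a correlation in either direction. Plot the baseline too, because a large denominator also shrinks your answer.

Now repeat with human Orai1 on the same transcript. If your first curve fell, you want to see the bright cells recover, so that expression hardly matters. If native Orai is what you study, turn the actuator down instead.

Why would more give less? Perhaps excess actuator interferes with scarce channels, but that is untested. The pattern rests on one cell line, which is why you measure it in yours.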